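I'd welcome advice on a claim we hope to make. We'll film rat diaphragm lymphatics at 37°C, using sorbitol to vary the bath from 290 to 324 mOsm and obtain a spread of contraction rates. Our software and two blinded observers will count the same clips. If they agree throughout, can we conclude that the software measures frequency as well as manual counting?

The obvious objection is that observers might be swayed by the software, but blinding answers it. I did linger over the sorbitol, because a substance added in large amounts to set conditions often acts on the specimen too. In these vessels it lowers frequency even at constant osmolarity, by about half when it replaces 33 mM glucose. Anyone assigning the whole change to osmolarity would be misled.

Your conclusion, however, doesn't depend on why a vessel slows. Software and observers see identical frames, so a contraction prevented by sorbitol is absent for both. The effect will very likely occur, and it cannot bias their comparison.

So yes, close agreement would support your claim for these imaging conditions and the rates covered. Keep the sorbitol baths, plot the difference between paired counts against their mean, and report the limits of agreement.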